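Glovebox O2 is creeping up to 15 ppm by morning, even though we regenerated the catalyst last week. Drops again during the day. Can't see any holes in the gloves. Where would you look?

I would first check what changes overnight, especially circulation and box pressure. Daytime recovery suggests that the catalyst works and is keeping up with a small leak only part of the time.

1. Check that the blower stays on and that no timer or economy mode is active. Without circulation, ordinary leakage and glove permeation accumulate.
2. Log the overnight pressure. Cooling or a closed gas supply can take the box negative and draw in air, so hold it at about +2 to +4 mbar with the supply on.
3. Test the gloves and their port O-rings, because pinholes are rarely visible. Cap the ports overnight if you have covers, and replace the gloves or rings if the rise disappears.
4. Inspect the antechamber seals, particularly if the pump is switched off at night. Clean the O-rings and see whether the chamber holds a static vacuum.
5. Recheck the valves and fittings used during regeneration, especially if the problem began then.

The quickest discriminator is the overnight trace. A rise beginning at a fixed time suggests a timer or shutdown, while one tracking low pressure suggests inward leakage. To confirm a leak, raise the box to about +10 mbar, disable pressure control and watch for decay over 30 minutes at steady temperature, then locate it with soap solution. Keep sensitive samples sealed meanwhile.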